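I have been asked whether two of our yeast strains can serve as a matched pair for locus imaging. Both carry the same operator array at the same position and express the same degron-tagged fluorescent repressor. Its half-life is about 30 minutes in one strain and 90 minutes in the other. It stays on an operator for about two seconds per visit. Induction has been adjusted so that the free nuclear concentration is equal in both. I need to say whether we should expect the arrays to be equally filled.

A spot forms as molecules land on operators and leave, either by dissociating or by being destroyed. Degradation therefore multiplies the apparent Kd by 1 + kdeg/koff, the ratio being degradation rate over dissociation rate. For a slowly dissociating binder, I would distrust matched concentrations and ask for stable protein from a weak promoter.

But ours leaves in two seconds, so koff is 0.5 per second. Even the shorter half-life gives a kdeg of only 0.0004 per second, making the factor about 1.001. Turnover is irrelevant here. I will expect equal occupancy and use the pair as planned.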